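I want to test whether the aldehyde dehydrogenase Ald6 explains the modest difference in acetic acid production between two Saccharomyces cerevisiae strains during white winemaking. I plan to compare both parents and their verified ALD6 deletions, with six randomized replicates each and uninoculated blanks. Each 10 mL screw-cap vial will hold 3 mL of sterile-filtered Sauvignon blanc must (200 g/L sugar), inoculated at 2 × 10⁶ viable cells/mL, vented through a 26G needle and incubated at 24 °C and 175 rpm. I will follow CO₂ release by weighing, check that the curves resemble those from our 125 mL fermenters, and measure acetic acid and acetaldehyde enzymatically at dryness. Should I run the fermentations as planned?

If Ald6 explains the difference, the parents should differ and their deletions should converge. But suppose the real cause lies elsewhere, say in glycerol production and redox balance. Ald6 is the main route to acetate during fermentation, so deleting it could bring both strains down to a similar floor anyway. Comparing ratios won't reliably help, because the residual acetate comes through other enzymes. Nor will final acetaldehyde, which is volatile and largely reconsumed. So even clean convergence would show only that the difference needs Ald6. To see whether it originates there, you need to exchange the alleles while leaving the pathway working.

Now, would the vials preserve that difference? Your 0.6 g of sugar should release nearly 0.3 g of CO₂, which is easily weighed, and the blanks estimate evaporation. But 7 mL of air holds about 2 mg of oxygen, or over 600 mg per litre of must. CO₂ will flush it out, though only after hours of shaking, and absorbing just 2% would be a meaningful winemaking dose. That could shift acetate differently in each strain, including through mitochondrial Ald4. Matching CO₂ curves wouldn't exclude this, since acetate accounts for so little of the carbon. Six replicates would only measure any distortion more precisely.

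So I wouldn't run it as it stands. First ferment just the parents in both vessels and compare the acetic acid gap itself, keeping the vials only if they reproduce it. Then run your design with reciprocal ALD6 allele swaps added, promoters included. If acetate follows the allele, ALD6 variation explains that share of the gap. If it follows the background, the cause lies elsewhere, possibly in how the strains regulate Ald6.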